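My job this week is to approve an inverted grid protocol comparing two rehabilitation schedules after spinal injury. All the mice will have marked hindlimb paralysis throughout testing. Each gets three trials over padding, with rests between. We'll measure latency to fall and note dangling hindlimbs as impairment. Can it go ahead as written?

Dangling gives me pause, since going without a support can reflect ability as well as disability. Among mice strong enough to hang, healthy ones release their hindlimbs much more than ataxic ones, which hold on and stop moving. Probably only the well-coordinated can spare the grip, so penalising release inverts the ranking.

That reversal depends on working hindlimbs that could have kept hold. Ours will be paralysed in both groups, and a leg that cannot grasp hangs down because of the injury. With this much weakness, time to fall is also a sensible measure.

I'll approve it unchanged, with dangling recorded as impairment, rest intervals kept equal, and each mouse's mean latency used for the comparison.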